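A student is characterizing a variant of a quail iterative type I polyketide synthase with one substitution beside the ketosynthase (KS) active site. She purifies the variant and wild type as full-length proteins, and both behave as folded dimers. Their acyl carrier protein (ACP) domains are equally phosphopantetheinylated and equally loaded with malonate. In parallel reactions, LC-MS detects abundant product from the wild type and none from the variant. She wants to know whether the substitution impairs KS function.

**1. When can a well-loaded ACP make a healthy KS appear inactive?**

This can happen when the ACP has been cut out of a type I synthase and supplied as a separate protein. Loading may survive even though productive work with the KS does not. Such assays warrant a parallel reaction with a free-standing carrier such as *E. coli* holo-ACP.

**2. Does that concern apply to her result?**

It does not. Both proteins are full length, so each ACP retains its natural tether, and the wild type shows that this arrangement works under her conditions. There is no excised carrier to replace. She can compare the two enzymes directly.

**3. What should she conclude and do next?**

She should accept the ordinary reading that the substitution impairs KS function. She should repeat the comparison with independent preparations at equal enzyme concentrations, include a no-enzyme blank, and report the variant's activity as below her detection limit. Measuring KS acylation would help distinguish defective priming from a defect in the condensation step.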